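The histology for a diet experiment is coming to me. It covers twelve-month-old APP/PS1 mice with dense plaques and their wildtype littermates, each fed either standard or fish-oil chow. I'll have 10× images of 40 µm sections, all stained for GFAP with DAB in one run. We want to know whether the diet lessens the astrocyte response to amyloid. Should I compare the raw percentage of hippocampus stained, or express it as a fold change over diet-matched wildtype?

Both options depend on the same total, so first I need to know whether that total tracks the response. In mice with many plaques, it can be lower than wildtype while large GFAP clusters cover more ground. A diet could then shrink the clusters without moving the total, or lower the total and leave them untouched. Dividing by wildtype cannot recover that information.

The total more often goes up in APP/PS1 mice, and the picture varies from lab to lab. I'll therefore check what it does in our standard-chow animals, with clustered coverage beside it. That needs no new images.

1. I'll have genotype and diet concealed, then select seven or eight sections per mouse from bregma −1.34 to −3.80 mm.
2. I'll draw the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, because a layer can move against the region containing it.
3. I'll set one threshold for all the 8-bit images and record each region's positive percentage.
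4. I'll pass those very masks through Analyze Particles in ImageJ, discard objects smaller than 1400 µm², and record the percentage again. This is the step both of my options lacked.
5. I'll reduce the sections to one value per measure, region and mouse.
6. I'll rerun everything with three adjacent thresholds and cutoffs of 700, 1400 and 2800 µm². Should an effect reverse, I'll overlay masks on photographs and try fixing the segmentation or staining before reading anything into it.

Some wildtype staining will survive the filter, so I need an amyloid co-stain before saying that the diet acts on astrocytes around plaques.

I'll use raw percentages in a genotype-by-diet model, which keeps any wildtype shift visible, and report both measures. If standard-chow transgenics show raised clustered coverage without a raised total, I'll judge the diet's effect on focal gliosis by the clustered measure.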